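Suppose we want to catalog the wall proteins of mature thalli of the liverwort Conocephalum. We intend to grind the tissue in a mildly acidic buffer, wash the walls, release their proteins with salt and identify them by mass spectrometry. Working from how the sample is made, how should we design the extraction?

Salt releases more than protein from walls. In five-week-old Marchantia tips at pH 4.6, the extract turns dark despite DTT, so Conocephalum needs checking too. A 10DG desalting column leaves that color behind in the sample, which moves the remedy upstream to grinding. There, 10 mM TCEP, 20 mM DTT and polyvinylpolypyrrolidone (PVPP) keep Marchantia extracts light brown and usable. Since TCEP's own role is only likely, borrow the entire mixture. If a small preparation darkens, grind fresh tissue with it, beside DTT and PVPP at matched pH. Scale up whichever stays pale with enough protein and clear gel bands.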